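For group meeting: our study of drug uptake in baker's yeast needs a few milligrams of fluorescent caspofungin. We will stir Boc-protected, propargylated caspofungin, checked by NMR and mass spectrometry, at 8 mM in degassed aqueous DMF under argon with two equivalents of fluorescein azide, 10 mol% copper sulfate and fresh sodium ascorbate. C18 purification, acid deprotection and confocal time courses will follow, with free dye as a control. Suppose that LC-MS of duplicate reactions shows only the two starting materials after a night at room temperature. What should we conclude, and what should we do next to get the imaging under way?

With both starting materials intact in duplicate, we are probably looking at a catalyst that never turned over. Oxidative alkyne coupling would give a dimer, azide reduction would give an amine, and Boc loss would shift the mass, but we see none of these. Product could be hiding in a precipitate or on the column, though substantial conversion would also have depleted the alkyne. NMR and mass spectrometry make a missing propargyl group unlikely, and argon, degassing and fresh ascorbate argue against oxygen.

So where is the copper? We added only 0.8 mM, against 8 mM of a cyclic peptide crowded with amides and hydroxyls, plus 16 mM of dye bearing phenolic and carboxyl groups. Boc protection should suppress the strongest binding, at the diamine, but the remaining groups could still tie up that small amount, as could a minor underprotected impurity. Reports are mixed, however, on whether protected peptides like ours block ligand-free coupling. The lipid tail might also drive aggregation and bury the alkyne, although DMF should limit that. Copper sequestration is our best guess, and these data do not prove it. Waiting longer is unlikely to help, and heating risks damaging the peptide.

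If we overcome this by adding more copper, some may stay bound to the conjugate through C18 and then settle on the diamine after deprotection. There it could quench fluorescein or alter uptake and toxicity in yeast, which our free dye control would not reveal.

We will rerun a small portion under argon with two equivalents of copper sulfate, premixed with a slight excess of THPTA ligand, and ten equivalents of fresh ascorbate, checking by LC-MS after an hour or two. If the triazole appears, we will convert the rest and treat it with excess EDTA before C18, so the copper washes out with the salts. Deprotection and imaging can then follow as planned.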